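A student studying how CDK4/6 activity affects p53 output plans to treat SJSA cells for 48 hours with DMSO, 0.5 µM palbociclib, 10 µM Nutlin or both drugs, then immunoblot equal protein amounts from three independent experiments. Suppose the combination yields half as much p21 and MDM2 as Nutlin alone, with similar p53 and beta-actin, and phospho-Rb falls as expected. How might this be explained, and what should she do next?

Lower p21 and MDM2 despite similar p53 suggests less output from each p53 molecule. An off-target action of palbociclib could produce this, but would require substantial inhibition of another target, such as a transcriptional kinase. At 0.5 µM the drug is fairly selective, so that is unlikely. Falling phospho-Rb fits CDK4/6 inhibition, most informatively in the palbociclib-only lane, since Nutlin also lowers it through p21.

Arrest for 48 hours could also alter translation or turnover of these short-lived proteins while sparing actin. However, Nutlin alone also stops proliferation, so simple cell-cycle exit is a weak explanation for a twofold difference.

The likeliest reading is that CDK4/6 activity supports full p53 target expression in these cells, and inhibiting it dampens the response without preventing p53 accumulation. She should next measure CDKN1A, MDM2 and another p53 target by RT-qPCR, including unspliced transcripts and earlier times such as 6 and 24 hours. Reduced nascent RNA would justify p53 and polymerase II ChIP to separate DNA binding from later transcriptional steps, whereas unchanged RNA would point to translation or protein stability. Ribociclib or CDK4 depletion would provide straightforward confirmation of the target.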